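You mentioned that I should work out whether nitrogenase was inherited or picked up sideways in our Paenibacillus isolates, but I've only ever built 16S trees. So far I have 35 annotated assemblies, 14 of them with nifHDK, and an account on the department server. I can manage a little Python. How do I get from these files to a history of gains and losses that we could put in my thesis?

I'd build a species tree and a nif tree, then reconcile them. Presence and absence alone can't reliably separate repeated gains from repeated losses.

- Check the assemblies with CheckM2, aiming for over 95% completeness and under 5% contamination. Confirm the 21 absences with tblastn, since annotation can miss genes. Look for the usual cluster of nifBHDKENX, hesA and nifV, and set aside alternative vnf or anf nitrogenases.
- Add 30 to 50 reference Paenibacillus genomes, with and without nif, plus a few related genera as outgroups. GToTree will produce a concatenated alignment of single-copy genes, which resolves relationships much better than 16S.
- Collect NifH, NifD and NifK from these genomes and 50 to 100 other diazotrophs, including your closest BLAST hits outside the genus. You need these outsiders to detect outside donors.
- Align each protein with MAFFT L-INS-i and trim with trimAl. Run IQ-TREE on these and the species alignment with `-m MFP -B 1000 --wbtl`, which also saves the bootstrap trees. Concatenate the three Nif proteins if their trees agree, leaving out extra nifH copies.
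- Reconcile the Paenibacillus nif bootstrap trees with the rooted species tree, pruned to the genus, using ALEobserve and ALEml_undated. This estimates transfers and losses on each branch. Keep the genomes lacking nif in the species tree, and name gene tips like `genome_gene` so ALE can match them.

A single Paenibacillus nif clade that mirrors the species tree suggests inheritance with losses, possibly after one ancient acquisition. Separate clades nested among other genera suggest independent gains, while conflicts within the genus suggest local transfer. Take conflicts seriously at ultrafast bootstrap values of 95 or more, and check them with IQ-TREE's AU test.

Compare the flanking genes in clinker too, because a shared insertion site supports a single gain. For the thesis, draw the species tree in iTOL with nif presence and inferred events, labelled with their ALE frequencies. Run nifD through everything first to catch naming problems early.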